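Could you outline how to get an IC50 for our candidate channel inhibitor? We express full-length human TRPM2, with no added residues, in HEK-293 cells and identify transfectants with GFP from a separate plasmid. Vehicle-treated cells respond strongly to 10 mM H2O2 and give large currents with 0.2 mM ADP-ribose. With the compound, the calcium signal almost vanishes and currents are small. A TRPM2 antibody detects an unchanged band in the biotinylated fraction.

You can use a standard concentration-response design. A construct can itself produce weak responses despite surface expression when human TRPM2 ends in a triple HA tag. In that case, ending the protein immediately after one HA copy largely restores activity. Your channel has no added residues and works well in vehicle, so keep the plasmid and treat the loss as an effect of the compound.

1. Fix the recording conditions. Use 0.2 mM ADP-ribose and one buffered free calcium concentration, such as 1 µM, in every pipette. Keep voltage and temperature constant.
2. Prepare about eight concentrations in threefold steps, spanning little to maximal inhibition. Give every solution the same solvent content.
3. Record from cells transfected with GFP alone to establish background current density, which is current divided by capacitance.
4. In each TRPM2 cell, let the current stabilize, apply the compound, and wait for a new steady level. Wash it out to assess recovery.
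5. Interleave vehicle applications of equal duration, so that rundown is not counted as inhibition.
6. Subtract background from each current density. Divide the value during treatment by the value before it, then divide by the corresponding vehicle ratio. This is the fraction remaining.
7. Fit fraction remaining = 1/[1 + (concentration/IC50)^h], where h is the Hill slope. Allow a nonzero lower plateau if inhibition is incomplete.
8. Repeat across independent transfections, and report the IC50 with its confidence interval and the pipette conditions.

Use the peroxide imaging as supporting evidence. A compound can lower that signal by scavenging oxidant or reducing ADP-ribose production, whereas supplying ADP-ribose through the pipette tests the channel more directly. The unchanged surface band argues against removal of channels from the membrane.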